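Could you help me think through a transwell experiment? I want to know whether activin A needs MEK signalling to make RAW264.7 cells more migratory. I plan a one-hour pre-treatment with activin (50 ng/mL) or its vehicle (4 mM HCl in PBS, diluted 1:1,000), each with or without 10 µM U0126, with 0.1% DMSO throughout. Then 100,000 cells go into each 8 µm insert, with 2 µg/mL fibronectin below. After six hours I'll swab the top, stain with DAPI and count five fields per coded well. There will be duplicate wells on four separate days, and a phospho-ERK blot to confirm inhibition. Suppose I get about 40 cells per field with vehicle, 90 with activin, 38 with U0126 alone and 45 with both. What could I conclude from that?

Let's start with what a transwell count relies on. The method suits cells that squeeze through pores, stay attached underneath and change little in number during the run. RAW264.7 cells are motile and strongly adherent, so we should lose few into the lower well. Seven hours in total also leaves too little time for division to turn 40 cells into 90.

Next we should ask whether U0126 lowers the count by killing cells. To take us from 90 to 45, it would have to remove about half of them, yet U0126 alone gives 38 against 40. We would need toxicity that appears only with activin and acts within hours, which is unlikely. The vehicles are no better as suspects, since we have just 4 µM HCl in buffered medium and the same 0.1% DMSO everywhere. That 38 also tells us that inhibited cells can still attach and cross the membrane.

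We should also consider washout, because U0126 is reversible. If we removed it after pre-treatment, ERK could recover during migration, so we should keep it in both chambers and take the blot sample under matching conditions. Recovery would tend to hide inhibition, though, so it would not explain the drop we see.

Now we can compare the increments. Activin adds 50 cells per field without inhibitor and 7 with it, so the response falls from 2.25-fold to about 1.2-fold, a loss of roughly 85% of the increase. If that interaction holds across the four days and phospho-ERK is suppressed, we can conclude that activin A's enhancement of migration towards fibronectin is largely MEK-dependent, as judged by U0126, while basal migration is essentially unaffected. That leaves open whether activin activates MEK itself or simply needs its existing activity.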